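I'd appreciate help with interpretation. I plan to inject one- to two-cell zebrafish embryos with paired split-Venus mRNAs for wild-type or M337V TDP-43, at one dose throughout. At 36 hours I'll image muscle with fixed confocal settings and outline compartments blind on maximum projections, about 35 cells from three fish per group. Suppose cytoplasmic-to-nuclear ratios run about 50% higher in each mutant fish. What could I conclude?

Your signal comes from tagged TDP-43 molecules that came close enough for Venus to assemble. Assembly is essentially irreversible and can happen without a specific interaction, so fluorescence shows where the trapped pairs accumulate. Both groups carry the same fragments, so this alone is unlikely to create a difference, although it prevents you from equating fluorescence with aggregation.

Expression is the next consideration, since overloaded cells can accumulate TDP-43 in the cytoplasm. However, you use one dose, and a within-cell ratio cancels simple brightness differences. Injection variation would have to favour all three mutant fish enough to alter transport. That is less likely than an effect of the mutation, and you can check it by plotting ratio against total cell brightness in the same images.

Maximum projections also distort absolute ratios by favouring bright pixels and including overlapping fibres. With fixed settings and blind outlines, that should affect both groups similarly. Producing a 50% gap would take a systematic difference in stack depth, fibre shape or nuclear saturation, and nothing you describe suggests one.

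You could reasonably conclude that M337V shifts complemented TDP-43 towards the cytoplasm, relative to wild type, in embryonic muscle at 36 hours. That is consistent with mutation-driven mislocalisation, with the size of the effect provisional from three fish per group. Report the two compartments separately too, because a one-third fall in nuclear signal would give the same ratio as a 50% cytoplasmic rise. The result would not by itself establish more aggregation, toxicity or the same behaviour in motor neurons.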